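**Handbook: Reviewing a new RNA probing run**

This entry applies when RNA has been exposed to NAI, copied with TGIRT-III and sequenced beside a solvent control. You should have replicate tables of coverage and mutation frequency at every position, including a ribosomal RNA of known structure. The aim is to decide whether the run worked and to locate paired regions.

1. **Require 1,000 reads per position in both libraries, then subtract control frequencies from treated ones.** Small differences are unreliable at low depth.
2. **Split the unnormalized results by base, anticipating that adenine may rise least.** This is the essential check. Experience with other SHAPE protocols suggests the opposite, and could lead you to reject a sound run or call open adenines paired.
3. **Record adenine's mean rise divided by that of the other bases in each replicate.** Evidence for the deficit is limited and may not transfer to other reagents, SuperScript II with manganese, or stop counting.
4. **Repeat the comparison at accessible, unpaired ribosomal sites.** A gap that persists there implicates the measurement.
5. **Test separate scaling for each base if adenine still tracks pairing.** If it does not, drop its folding constraints, because scaling cannot restore absent information. Adopt either precaution only if it recovers the reference structure better.
6. **Report 50-nucleotide windows both including and excluding adenine.** Otherwise, a difference in composition can pass for a difference in folding.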